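A readout that reaches its maximum easily can stay there while the process behind it is badly impaired.

Worms with very poor transmitter release can show normal peaks of muscle calcium when their nerves are stimulated, probably because the muscle becomes more excitable. The defect emerges as early fatigue under prolonged stimulation.

Likewise, some coated electrodes detect binding by how much it obstructs a dissolved probe's current. Fast probes keep delivering a high current despite binding, probably in part because they exchange electrons across longer distances.

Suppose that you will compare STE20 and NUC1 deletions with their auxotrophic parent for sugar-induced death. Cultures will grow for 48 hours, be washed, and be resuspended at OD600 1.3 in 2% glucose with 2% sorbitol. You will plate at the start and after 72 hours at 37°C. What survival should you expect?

This design also reads one endpoint under conditions that strongly favour it, so a weakened process may still deliver the whole effect. Death matches the calcium peak or current, and each deletion is the unseen impediment. Expect all three strains to lose roughly four logs, making both genes seem dispensable.

Killing plateaus near 10 mM glucose, where these deletions give nearly three logs of protection that 2% (110 mM) conceals. The evidence covers one background, and the mechanism is unsettled. Unlike in worms, changing the timing is not known to help, so change the dose.

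1. Titrate the parent at 0, 2, 4, 6, 8, 10, 20 and 110 mM.
2. Take the lowest dose on the killing plateau, checking that counts exceed the detection limit.
3. Run every strain there and at 110 mM.
4. Compare log10(mutant survival/parent survival) between doses before dismissing either gene.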